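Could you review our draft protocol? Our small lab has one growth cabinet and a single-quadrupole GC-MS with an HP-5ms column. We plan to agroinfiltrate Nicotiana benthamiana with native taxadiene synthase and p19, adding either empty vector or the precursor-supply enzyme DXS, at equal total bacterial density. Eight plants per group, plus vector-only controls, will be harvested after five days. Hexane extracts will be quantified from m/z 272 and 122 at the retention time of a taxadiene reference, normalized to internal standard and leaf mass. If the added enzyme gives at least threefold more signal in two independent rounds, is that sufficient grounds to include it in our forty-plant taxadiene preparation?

Your measurement is the ion current at two masses in one retention window, divided by internal standard and leaf mass. A threefold rise could therefore come from more taxadiene, from something else eluting there, or from a smaller denominator.

Coelution deserves the most thought, because DXS feeds plastid isoprenoids generally, and your vector-only plants will not show what it induces. Other diterpene hydrocarbons have a molecular ion at 272, and alcohols such as geranylgeraniol can give that mass by losing water. However, a dominant 122 fragment is characteristic of taxadiene, and an impostor would have to supply both ions in the right proportion at the reference retention time, in amounts exceeding the product of an overexpressed synthase. That is implausible, and a substantial contaminant would ordinarily show up as a changed ion ratio in the data you already collect. The synthase's minor 4(20) isomer normally separates on this type of column.

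The denominator could shrink if DXS-expressing leaves dried out, but they would have to lose two thirds of their mass to produce the whole effect, which would be obvious at harvest. The internal standard covers injection and solvent-volume differences, while detector saturation would tend to understate a gain.

The remaining possibility is a real increase with a cause other than DXS. Replacing it with empty vector at equal total density keeps the bacterial load and the synthase and p19 doses comparable. Position in a single cabinet and leaf-to-leaf variation add noise, but are unlikely to favour the same group threefold across eight plants in two independent rounds. The result would also make biochemical sense, since the native synthase is targeted to plastids, where DXS helps limit precursor supply. Finally, forty plants is simply more of the same infiltration, so the comparison should carry over.

Yes, that result would be sufficient, with little risk of a misleading gain. Run the protocol as drafted and include DXS if it meets your threshold.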